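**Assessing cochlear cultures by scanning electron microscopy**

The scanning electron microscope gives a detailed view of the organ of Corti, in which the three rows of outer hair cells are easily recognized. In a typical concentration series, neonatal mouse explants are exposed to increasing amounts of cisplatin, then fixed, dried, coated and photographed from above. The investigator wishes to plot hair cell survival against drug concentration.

The customary approach scores each bundle as one surviving cell, but a surface view cannot show whether the rest of that cell exists. Cisplatin can decapitate hair cells, leaving the bundle and cuticular plate in place without a body. The count then overstates survival, however sharp the micrograph.

Survival should therefore be measured in parallel cultures labeled with phalloidin and an antibody to myosin VIIa. Take confocal stacks through equal lengths at matched positions, and trace each bundle downward through single optical sections. Only a bundle joined to its own body qualifies as an intact cell. Bodies without bundles may be alive and are recorded separately. For each region and concentration, divide the mean intact count by the control mean and multiply by 100.

The excess is likely to be several percent, but it is poorly characterized across doses. Measure the fraction of bundles without bodies at each concentration instead of subtracting a constant. Where only electron micrographs exist, label the curve "bundles remaining" and acknowledge that it may understate toxicity.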